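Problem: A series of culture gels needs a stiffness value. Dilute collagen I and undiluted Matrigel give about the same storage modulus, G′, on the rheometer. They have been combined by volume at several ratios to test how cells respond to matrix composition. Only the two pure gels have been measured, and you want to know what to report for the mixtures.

Reporting the shared modulus throughout would probably overstate the stiffness of the middle and Matrigel-rich blends. Each ingredient dilutes the other, and collagen loses fibril connections, which outweighs any support from filled pores. Expect G′ to hold at about 25% Matrigel but drop below both pure gels at 50–75%. That range rests on limited evidence, so measure every ratio in triplicate, at 1 Hz and 1% strain after 30 minutes at 37 °C. Report those values, and avoid attributing cell responses in softer blends to composition alone.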